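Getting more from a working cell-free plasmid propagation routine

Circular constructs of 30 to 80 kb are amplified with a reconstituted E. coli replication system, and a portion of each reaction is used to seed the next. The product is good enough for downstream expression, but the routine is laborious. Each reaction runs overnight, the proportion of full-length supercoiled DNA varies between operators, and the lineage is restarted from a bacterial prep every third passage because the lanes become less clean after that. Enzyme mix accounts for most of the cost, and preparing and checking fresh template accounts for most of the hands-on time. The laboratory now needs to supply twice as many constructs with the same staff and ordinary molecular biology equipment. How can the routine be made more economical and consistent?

Replace serial passaging with a seed bank. Make one sequence-verified bacterial prep per construct, amplify it once, and freeze the checked product in single-use aliquots. Start every production reaction from an aliquot. Nothing then goes beyond passage two, so shorter by-products have little chance to accumulate, and one prep can last for many months.

Next, cut enzyme use. Compare 5 µl reactions with your current volume, and titrate template from about 0.01 to 1 ng per µl, making only as much as expression requires. Test modestly diluted enzyme on your largest construct, judging by supercoiled yield per unit cost. Sample at 3, 6 and 16 hours too, since an earlier stop may be cleaner and a thermocycler can hold it cold until morning.

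Operator differences usually come from shearing and enzyme handling. Use one master mix per batch, single-use enzyme aliquots, wide-bore tips and no vortexing. If open circles or concatemers persist, try diluting twofold into fresh reaction buffer for a final 30 minutes.

Sequence each bank once, then check routine batches with just an uncut lane and a digest beside a reference. Run both routines on two constructs before switching. For anything needed repeatedly in tens of micrograms, a bacterial midiprep will probably be cheaper.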